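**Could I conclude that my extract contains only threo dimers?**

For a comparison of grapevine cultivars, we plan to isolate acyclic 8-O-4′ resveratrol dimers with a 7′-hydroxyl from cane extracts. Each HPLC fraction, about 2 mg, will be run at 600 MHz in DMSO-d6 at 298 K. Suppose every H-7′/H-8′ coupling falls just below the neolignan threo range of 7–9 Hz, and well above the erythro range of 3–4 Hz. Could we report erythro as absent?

**Best answer**

Your ranges were established on one family of compounds, mainly in chloroform, and you would be applying them to another family in another solvent. A borrowed number carries the properties of its source, so it makes the new case seem more familiar than it is. A dose of respiratory inhibitor that fully blocks human cancer cells, for instance, can leave mouse melanoma cells respiring, possibly because the binding site differs.

Your ranges assume the conformations that neolignans prefer. As it happens, these stilbene dimers give about 6.4 Hz for threo and 6.3 Hz for erythro in DMSO-d6, probably because rotation averages the coupling. A tube of pure erythro would pass your test for threo, so you could conclude nothing about its absence.

ROE won't separate them either, and both methods also fail for the 7′-ethers. Instead, locate C-7′ and C-8′ by HSQC and HMBC, and compare isomeric fractions under identical conditions. Both carbons lie about 0.5–1 ppm higher in threo. Then rerun a pair in acetone-d6, where threo should give about 7.0 Hz and erythro 5.8 Hz. If you isolate only one isomer, label it tentatively.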